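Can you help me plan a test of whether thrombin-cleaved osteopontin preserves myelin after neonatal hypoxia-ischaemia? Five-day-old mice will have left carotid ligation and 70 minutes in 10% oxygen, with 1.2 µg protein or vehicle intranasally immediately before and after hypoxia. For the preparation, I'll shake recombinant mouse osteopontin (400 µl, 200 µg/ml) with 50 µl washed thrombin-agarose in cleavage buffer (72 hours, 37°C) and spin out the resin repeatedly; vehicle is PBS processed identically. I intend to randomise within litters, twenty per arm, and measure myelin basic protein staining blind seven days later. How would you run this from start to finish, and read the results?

More myelin basic protein (MBP) than with vehicle would mean the cleaved protein preserves myelin, and less would mean harm. Substantial uncut osteopontin could blur that reading, but thrombin cuts this protein readily at an exposed site, and 72 hours with only 80 µg of substrate is generous. Even a 10% remnant would barely change the dose.

Run the usual gel beside undigested protein, measure recovery, and freeze coded aliquots. Each 1.2 µg dose is roughly 6 µl. Randomise within litters, balancing sex, ligate under anaesthesia, and allow an hour's recovery. Give small drops to alternate nostrils before and after hypoxia, holding the chamber at 36°C, and record deaths.

At day 12, perfuse-fix and stain matched coronal levels together. Calculate loss as one minus the left-to-right ratio of MBP-positive area, and compare arms with litter as a blocking factor.

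The straightforward reading holds: less loss means preservation, more means harm, and no difference, with a narrow confidence interval, means no useful benefit from this regimen.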